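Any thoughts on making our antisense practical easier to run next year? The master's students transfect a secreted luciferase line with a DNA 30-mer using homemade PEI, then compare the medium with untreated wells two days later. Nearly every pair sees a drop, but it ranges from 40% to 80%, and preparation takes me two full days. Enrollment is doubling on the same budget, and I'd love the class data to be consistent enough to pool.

I'd centralize the steps that vary most, cell seeding and complex formation, and have students compare against a control oligo. PEI toxicity alone can lower luciferase, so some of your 40% to 80% drop may be cell loss rather than antisense activity.

- Make one batch of PEI at 1 mg/mL, neutralize and filter it, and freeze single-use aliquots. Aliquot the oligos at the same time, weeks ahead.
- Run one pilot with that batch, trying PEI to DNA mass ratios of 2:1, 3:1 and 4:1 at 50, 100 and 200 nM oligo. Pick the best separation from the control that keeps viability above about 80%.
- Bank cells at one passage and seed every plate from one frequently mixed suspension. Around 10,000 cells per well in 96-well plates is a reasonable start, and sharing plates and shrinking volumes should help cover the extra enrollment.
- Give each pair triplicates of untreated, PEI-only, scrambled and antisense wells. Make master mixes for each bench, allow 15 to 20 minutes for complexing, and keep student pipetting volumes at 10 µL or more.
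- Change the medium in every well, including untreated, the next day. This removes luciferase secreted before the oligo acted.
- After sampling the medium, run a cheap resazurin assay on the cells to correct for viable cell number.

For pooling, have each pair enter raw readings in a shared spreadsheet that divides luciferase by resazurin and expresses antisense as a percentage of their own scrambled control. Agree on exclusion rules beforehand, and expect a smaller but more consistent effect.

If seeding takes most of your time, pilot reverse transfection, where students add your cell suspension directly to the complexes. If the pilot shows no difference between antisense and scrambled, which is quite possible with unmodified DNA, spend the money on a phosphorothioate oligo or gapmer with a matched control. Freeze some medium from a successful pilot too, so pairs whose wells fail still have something to measure.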